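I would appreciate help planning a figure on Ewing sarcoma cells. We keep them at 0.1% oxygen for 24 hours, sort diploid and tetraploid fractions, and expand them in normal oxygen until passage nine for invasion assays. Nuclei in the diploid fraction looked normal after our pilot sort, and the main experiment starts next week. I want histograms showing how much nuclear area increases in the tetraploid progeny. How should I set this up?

The usual approach normalizes to the exposed diploids, but their nuclei can enlarge during expansion. By passage nine, you may have two enlarged, overlapping distributions with a ratio near one. Evidence for this rests on one line, so track it in yours.

1. Sort both ploidies from unexposed cultures too. Use a cell cycle reporter to distinguish tetraploid G1 from diploid G2/M, and check purity.
2. Image the four fractions and parental cells after sorting and at passages three, six, and nine.
3. Most importantly, take never-hypoxic diploids at the matching passage as your reference, and plot log2(area / reference median).
4. Draw shared bins from the pooled data. Give median ratios and proportions exceeding the reference's 95th percentile. Doubled volume corresponds to roughly 1.6 times the area.
5. Verify that the reference stays put, and use early images to identify which fraction moved.
6. Confirm ploidy by DNA cytometry when you assay invasion. Repeat independent sorts, because contaminating tetraploids could produce similar drift.

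If you need exposed cells that remain diploid, assay them early with ploidy verified.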